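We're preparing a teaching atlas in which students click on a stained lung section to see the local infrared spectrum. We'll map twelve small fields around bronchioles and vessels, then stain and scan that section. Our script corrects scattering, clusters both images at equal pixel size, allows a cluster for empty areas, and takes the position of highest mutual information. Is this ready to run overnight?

Your script trusts the top scorer among regions that differ in an incidental way. Where a score responds to such a difference, regions can win without deserving to. Microbiologists meet this when ranking surfactant producers by their halos on oil-sprayed agar. The colony with the strongest extract can lose, probably because its rivals' molecules travel more easily.

Here the unearned advantage comes from lumens and air spaces. Mutual information doesn't know that tissue cannot match a hole, so it is attracted to partly empty windows even when emptiness has its own cluster. Your students might click on an airway lumen and get a muscle spectrum.

Make two changes before running it. First, identify background explicitly. Threshold integrated absorbance before scattering correction, which makes blank pixels look absorbing, and mark near-white stain pixels after subtracting the glass colour in optical density space.

Second, use restricted mutual information, MI + m·log(1−α) + b·log(1 + αm/b), where m is the share of pixels that are background in just one image and b the share in both. Set the last term to zero for b = 0, and α to 0.25. This puts a mild cost on pairing tissue with background, and none on how tissue clusters pair. In the morning, check that m is low and the airway walls align.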